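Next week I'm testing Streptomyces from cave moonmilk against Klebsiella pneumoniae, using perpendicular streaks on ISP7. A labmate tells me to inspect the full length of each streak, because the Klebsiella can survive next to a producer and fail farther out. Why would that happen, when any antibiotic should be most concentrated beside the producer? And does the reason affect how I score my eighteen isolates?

With some cave Streptomyces on ISP7, K. pneumoniae does grow nearby while being inhibited farther out. The cause is unsettled. One possibility is an Eagle effect, in which an antibiotic works better at a lower concentration. Another is that the producer shelters its neighbors, for instance by altering local pH or nutrients.

The scoring is the same either way. Compare each entire streak with one on a matching ISP7 plate bearing an inactive isolate, mark the boundaries of missing or weakened growth, and count distant zones as activity for all eighteen isolates.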